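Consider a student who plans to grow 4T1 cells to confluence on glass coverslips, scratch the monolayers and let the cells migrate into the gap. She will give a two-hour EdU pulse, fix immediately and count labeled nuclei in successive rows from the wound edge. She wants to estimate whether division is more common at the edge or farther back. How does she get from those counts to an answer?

Begin with what produces a labeled nucleus. A cell takes up EdU if it is in S phase during the pulse. For row r, with L(r) labeled nuclei among N(r) in total, the fraction f(r) = L(r)/N(r) therefore measures DNA synthesis.

To read f(r) as a map of division, the S-phase and mitotic profiles must have roughly the same shape. That condition can fail in strands invading 3D collagen, where synthesis can concentrate at the rear while mitoses do not. Labs obtain differing results there, so such strands call for a comparison with a mitotic marker.

Her cells, however, form a scratch-wounded 4T1 monolayer, and these show no clear mismatch between the two profiles. She can therefore take relative division frequency as roughly proportional to f(r), without another stain.

It follows that the comparison she wants is R = f(edge)/f(interior). She should calculate R for each coverslip and average across independent cultures. She can read a value consistently above one as more division at the edge, and one consistently below one as more division farther back.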